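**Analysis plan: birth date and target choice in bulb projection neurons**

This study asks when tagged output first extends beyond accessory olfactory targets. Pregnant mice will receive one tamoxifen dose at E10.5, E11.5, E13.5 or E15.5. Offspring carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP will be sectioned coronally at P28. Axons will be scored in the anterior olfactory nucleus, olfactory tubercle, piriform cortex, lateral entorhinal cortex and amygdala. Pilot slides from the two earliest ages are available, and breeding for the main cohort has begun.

**Rationale.** An empty target will count as evidence against tagging only if the reporter can display the neurons supplying it. TRE-tdTomato-sypGFP shows main bulb mitral axons very poorly. Used alone, it could produce an apparent accessory-only period, and a larger sample would simply reproduce that error.

**1. Recombination reference.** We will count labeled accessory, mitral and tufted nuclei in Neurog2-CreER mice carrying Tau-mGFP-nLacZ at every induction age. This readout does not depend on tTA.

**2. Required detection control.** We will add an E12.5 group for every reporter, because mitral tagging is greatest then. If a tracing reporter fails to reveal mitral axons in this group, its negative scores for mitral projections will be recorded as uninformative at all ages.

**3. Required second reporter.** We will duplicate the tracing series with ROSA26-TRE-mGFP, matching drivers, dose, injection time and survival. No conclusion about the onset of main bulb output will be drawn before this series is scored.

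**4. Cell counts.** For each animal and subtype, density will equal labeled cells divided by layer length. Composition will equal the subtype count divided by all labeled cells. Reporters will be analyzed separately. Membrane GFP may give lower accessory and external tufted counts, probably because fibers mask faint somata. These biases are too thinly characterized to support a correction factor, so we will present the counts side by side.

**5. Decision rules.** Patterns shared by both tracing reporters, including restricted ones, will be accepted. A projection found with only one will be accepted if it is traceable to labeled bulb neurons, and its absence with the other will be classed as a likely detection failure. We will inspect each target for labeled resident neurons whose processes could be mistaken for input.

**6. Contingency.** If the controls cannot be completed, we will list the targets in which axons were detected, name the reporter, and state that additional populations may have been tagged.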